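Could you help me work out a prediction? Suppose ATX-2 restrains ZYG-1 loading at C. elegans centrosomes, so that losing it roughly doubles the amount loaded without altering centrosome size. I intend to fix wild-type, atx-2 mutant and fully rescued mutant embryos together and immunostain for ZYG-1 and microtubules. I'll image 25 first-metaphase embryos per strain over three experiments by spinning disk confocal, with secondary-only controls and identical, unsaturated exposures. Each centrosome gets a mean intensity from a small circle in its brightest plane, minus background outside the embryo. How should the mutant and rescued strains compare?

With unsaturated, identical exposures, immunofluorescence rises roughly in proportion to the amount of accessible antigen. Because centrosome size is unchanged, your small circle samples the same fraction of each centrosome, so twice the ZYG-1 should give about twice the centrosome-specific signal. Subtracting background outside the embryo removes camera offset and slide fluorescence, but leaves cytoplasmic and out-of-focus light in the reading.

Centrosomal ZYG-1 also varies through the cell cycle, so I did wonder whether altered timing in the mutant could mimic extra loading. That would require the strains to be sampled at substantially different points in the loading cycle. You are selecting embryos by mitotic stage, however, and first metaphase is a brief, recognisable window. A slower embryo reaches it later but is still compared at metaphase, and small offsets within that window are unlikely to produce a twofold difference.

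I therefore expect mutant centrosomes to be clearly brighter, approaching twice the wild-type intensity, and the fully rescued strain to sit at about the wild-type level. The measured ratio may fall somewhat below two because of the remaining cytoplasmic signal. Secondary-only embryos should show no centrosomal foci.

Average the two centrosomes to give one value per embryo, normalise to wild type within each experiment, and compare strains with experiment as a blocking factor. With ordinary staining variability, 25 embryos per strain should comfortably resolve both the increase and its reversal.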